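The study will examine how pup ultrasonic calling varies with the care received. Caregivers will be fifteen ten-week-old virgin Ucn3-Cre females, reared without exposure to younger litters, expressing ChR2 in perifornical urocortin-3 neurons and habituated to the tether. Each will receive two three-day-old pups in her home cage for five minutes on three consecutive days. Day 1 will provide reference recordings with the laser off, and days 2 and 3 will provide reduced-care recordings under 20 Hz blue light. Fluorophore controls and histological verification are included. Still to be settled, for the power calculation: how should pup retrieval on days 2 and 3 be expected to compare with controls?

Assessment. The expected effect rests on the role of perifornical urocortin-3 neurons in promoting neglect of, and aggression towards, infants. Activating them in a virgin female meeting pups for the first time should reduce retrieval, and the simplest forecast would carry that deficit into days 2 and 3. Whether it carries over depends on the stimulation, the baseline and the state of the animals.

Light, heat and tethering are unlikely to distort the comparison, because the females are habituated and fluorophore controls receive the same illumination. Stimulation at 20 Hz is within the range of ChR2, and histology will identify misses. A floor effect is possible in five minutes, but virgin laboratory females commonly retrieve in their home cage, and three-day-old pups are effective stimuli, so controls should perform well enough by the second session.

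The animals' history is harder to dismiss. They are reared to be pup-naive, yet that description holds only on day 1, when the laser is off. Every stimulated session therefore involves a female that has already had an undisturbed opportunity to approach, lick and retrieve pups. Parental responsiveness in virgin mice is readily primed by contact and tends to persist, as preoptic circuits promoting care gain influence over those promoting avoidance. A manipulation that can tip an undecided animal towards neglect may do little once care has begun. Five minutes is a short exposure, which leaves real uncertainty, but it is long enough for a first retrieval, and day 2 adds further contact. The reference recording thus risks removing the susceptibility on which the reduced-care condition depends.

The planning expectation, held with moderate confidence, is that retrieval on days 2 and 3 will be close to that of controls, with at most a small delay. Fifteen females should not be assumed to provide power for that difference. To obtain a reduced-care condition, stimulation should begin at the first pup encounter, with the fluorophore group supplying the reference recordings.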